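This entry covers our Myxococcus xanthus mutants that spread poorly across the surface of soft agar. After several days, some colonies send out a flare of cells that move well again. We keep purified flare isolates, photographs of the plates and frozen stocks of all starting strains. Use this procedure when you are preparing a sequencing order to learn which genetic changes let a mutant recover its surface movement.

1. Plate independent wild-type colonies beside independent mutant colonies, matching agar batch, temperature, lighting and duration. This is the step that matters most. An advancing edge can favor faster cells in any background, so even a gene mutated in every flare may have little to do with the original defect.

2. Pick and purify all edges identically, including wild-type edges that look normal. Appearance does not tell you whether a mutation has been selected.

3. For eight genomes, submit both unselected parents, four independent flares and two independent wild-type edge isolates. Parents reveal preexisting variants, while the selected controls reveal what the plate favors.

4. Subtract each parent's variants from its descendants and inspect read coverage. Small-variant callers can miss a large deletion that removes the relevant gene.

5. Mark genes hit in both backgrounds as probable plate adaptations. Compare whole genes, because different substitutions can give the same benefit.

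6. Sort the remaining changes by operon and pathway before discarding any. Suppressors may each affect a different member of one system. Favor changes that oppose the defect, such as broken activators of an overactive response.

7. If a recurrent gene remains doubtful, amplify and sequence it from more independent wild-type edges. When a fraction f of lineages acquire mutations in it, n controls miss it with probability (1 − f)^n. At f = 0.5, that is one chance in four with two controls and one in sixteen with four.

8. Assay the function originally lost, such as pilus production, because a wider colony does not prove that it has returned.

9. Rebuild the candidate and the shared change, alone and together, in the unselected mutant, and move the shared change into wild type. Read the plates early, before new suppressors arise.

10. Write "candidate" in your records until those tests are complete. Support for this procedure is limited and comes from another species, and shared mutations may contribute to recovery.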